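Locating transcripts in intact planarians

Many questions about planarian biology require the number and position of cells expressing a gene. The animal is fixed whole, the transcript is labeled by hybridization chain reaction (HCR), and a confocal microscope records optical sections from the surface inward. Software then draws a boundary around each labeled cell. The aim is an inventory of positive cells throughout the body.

Segmentation requires that label reach the interior and that each cell stand out from its background. Proteinase K, inherited from conventional in situ hybridization, helps with the first requirement but does little for the second. An SDS soak helps with neither. The depigmentation reagent DEEP-Clear S1 markedly improves both, even after bleaching, and supplementary digestion brings no benefit. It may extract lipids and loosen fixed tissue, although this is unproven.

1. Fix in paraformaldehyde, reduce, and store in methanol. Rehydrate and bleach in formamide/peroxide.
2. **Incubate in S1 for 30 minutes at 37°C.** Wash in SSCT (5× SSC with 0.1% Triton X-100).
3. Prehybridize for 30 minutes and hybridize with 10 nM probes for two hours, both at 37°C. Leaving probes overnight makes no noticeable difference.
4. **Wash at about 23°C**, four times for 30 minutes, in HCR wash buffer. Expect about threefold more signal than with the standard 37°C washes.
5. Rinse in SSCT and equilibrate in amplification buffer. Amplify overnight at room temperature with each hairpin at 60 nM.
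6. Wash in SSCT for over an hour. Post-fix for ten minutes in 4% paraformaldehyde, quench for ten minutes in 0.125 M glycine, and wash again.
7. Mount in ProLong Glass for stability, or in 80% glycerol or Fluoromount-G for slightly more signal. **Avoid Scale S4**, which abolishes the fluorescence. Further clearing in DEEP-Clear S2 is unnecessary.

Judge the preparation in individual deep sections, since a maximum projection can conceal a dim interior. Plot per-cell intensity against depth at constant settings, and compare automated and manual counts at the greatest depth required. Because cool washes lower stringency, run a biological negative as well as a no-probe control.

The supporting evidence is narrow and concerns signal quality in small Schmidtea mediterranea. With larger animals, other species or other fixatives, test S1 beside digested and untreated specimens.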